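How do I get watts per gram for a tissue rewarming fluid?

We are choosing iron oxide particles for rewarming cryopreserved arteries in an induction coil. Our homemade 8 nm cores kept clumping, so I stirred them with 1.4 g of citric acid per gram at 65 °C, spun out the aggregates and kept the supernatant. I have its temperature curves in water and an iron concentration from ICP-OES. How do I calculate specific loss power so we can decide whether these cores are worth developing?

Best answer: Divide by the mass of magnetic oxide, which you should measure by magnetometry on that supernatant. Warm, concentrated citric acid etches the cores, leaving iron complexes and fragments below about 3 nm. These stay in the supernatant and register in ICP, but barely heat. They often hold about half the iron, so good cores could look only half as effective as they are.

1. Seal a known volume V of the finished fluid in a magnetometer holder. Freeze it at about 250 K and record moment against field up to about 5 T.

2. Subtract the diamagnetic signal of the water and holder. Fit the straight high-field portion and extend it to zero field. The intercept is the spontaneous moment m₀. Simply taking the 5 T reading would include paramagnetic iron.

3. Size the treated cores by electron microscopy and choose a matching bare-core specific magnetization σ. For 7–8 nm, use about 50 A·m²/kg. A bulk value would inflate your answer, and a coated-powder value needs correcting for coating mass.

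4. Calculate c = m₀/(σV). With SI inputs, c is in kg/m³, which equals mg/mL.

5. Calculate P = sample heat capacity × dT/dt, allowing for background heating and heat loss. Then SLP = P/(c × heated volume), with that mass in grams.

6. Use your ICP result to find the magnetic fraction, F = 0.70c/(total iron concentration). A citrate-free dispersion of the same cores should give nearly one. If it does not, recheck σ and your calibrations. A low F should come with a positive high-field slope and a low-temperature upturn in field-cooled magnetization.

Report σ, F, field amplitude and frequency, and propagate the uncertainty in σ, since SLP is proportional to it. Repeat for each batch. If you cannot get magnetometer time, label your value as per total iron, a lower bound on heating per gram of magnetic iron.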